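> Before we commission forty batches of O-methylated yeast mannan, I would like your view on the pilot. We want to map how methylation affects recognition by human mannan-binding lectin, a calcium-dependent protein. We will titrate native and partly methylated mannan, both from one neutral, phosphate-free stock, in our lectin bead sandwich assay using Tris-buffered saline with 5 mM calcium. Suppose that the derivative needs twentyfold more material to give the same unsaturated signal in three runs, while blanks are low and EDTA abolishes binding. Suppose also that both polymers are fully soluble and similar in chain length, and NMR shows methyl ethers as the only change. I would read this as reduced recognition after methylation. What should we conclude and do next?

Let me see whether methylation could weaken the signal without weakening recognition. The chemistry might have shortened the chains, which matters in a sandwich because each polymer has to be captured and still offer sites for detection. But the lengths are similar and both materials dissolve fully, so fragmentation and precipitation are poor explanations. Methyl groups also add mass, though even complete methylation adds only about a quarter per residue, nowhere near twentyfold.

What about the calcium? Besides supporting the lectin, it could bridge phosphate groups on yeast mannan, and alkaline methylation might strip those groups away. Your stock is neutral and phosphate-free, however, and NMR shows only new methyl ethers. Tris does not precipitate calcium, and 5 mM leaves plenty available for both samples.

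Methylation also makes a sugar more hydrophobic, so the derivative might stick to beads or tubes. Low blanks and abolition by EDTA argue against nonspecific sticking as the source of signal. Loss to tube walls isn't strictly excluded, but losing about 95% of a fully soluble, partly methylated polymer reproducibly seems unlikely. Since you compared unsaturated signals, a detection ceiling isn't setting the ratio either.

Then there is the sandwich itself. I take it that the lectin does both capture and detection, so no separate anti-mannan reagent is losing its epitope. Both steps depend on multiple contacts, and a modest loss of usable sites could produce a large shift. That is still reduced recognition, although the twentyfold figure describes potency in this assay and cannot be read as a change in single-site affinity. The direction also makes sense, because this lectin is known to bind mannose through its 3- and 4-hydroxyls, which coordinate calcium and would be blocked by methylation. The pilot doesn't tell us which positions matter most, but that is what the larger series is for.

So I agree with you, with good confidence. Conclude that partial O-methylation reduces recognition by mannan-binding lectin, with about twentyfold lower potency in this assay, and commission the forty batches using the same method.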